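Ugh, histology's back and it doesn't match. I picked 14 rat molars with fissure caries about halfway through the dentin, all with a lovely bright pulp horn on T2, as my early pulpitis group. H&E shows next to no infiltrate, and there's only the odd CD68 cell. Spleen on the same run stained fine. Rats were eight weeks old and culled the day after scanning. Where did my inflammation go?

Most likely there was little inflammation to begin with. In rats this age, the pulp horn is bright on T2 in nearly all sound molars, possibly as a response to cusp wear, so it isn't evidence of early pulpitis. Caries halfway through dentin often produces only an odontoblast response, some reactionary dentin and a few inflammatory cells, with substantial infiltrate arriving once the lesion gets close to the pulp. With H&E and CD68 agreeing, I'd believe the histology, and an infiltrate wouldn't have cleared overnight.

The quickest check is in your existing scans. Measure the same horn in sound molars, ideally contralateral or from age-matched controls, blinded and normalized to muscle or a reference tube. If they are equally bright, as I'd expect, you selected on a normal feature. A horn spans very few voxels, so slice position alone can make one stand out.

The next possibility is a small focus that the sections missed. Check that they pass through both the lesion and the pulp at the end of its tubules, and if not, cut levels every 25 to 50 µm. Look for tertiary dentin, disordered odontoblasts and dilated vessels.

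Weak CD68 staining comes third. The spleen validates the run, but presumably wasn't decalcified, so look at marrow in your jaw sections. If its macrophages stain well, processing is fine. Otherwise, rework retrieval on decalcified control tissue. Adding MPO for neutrophils and OX6 for MHC class II cells will help pick up an early response.

If all that is quiet, keep these 14 as a group with dentin caries and minimal pulp inflammation. For pulpitis, run a small pilot with longer on the diet, culling a few rats every two weeks, and select by micro-CT for lesions in the inner third of dentin. On T2, look across adjacent slices for brightness spreading beyond the horn into the coronal pulp, since peak intensity changes little as inflammation spreads. Once caries exposes the pulp, a dark zone there suggests severe inflammation. These patterns have no validated cutoffs, so confirm them against the pilot's histology. If you need predictable timing more than a caries model, pulp exposure gives acute inflammation within about a day.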